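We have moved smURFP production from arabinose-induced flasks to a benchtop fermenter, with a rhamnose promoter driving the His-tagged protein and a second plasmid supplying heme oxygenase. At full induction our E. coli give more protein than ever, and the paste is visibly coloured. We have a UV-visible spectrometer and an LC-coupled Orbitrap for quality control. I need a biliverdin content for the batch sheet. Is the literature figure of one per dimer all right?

Measure it, because that ratio changes with how hard you drive expression. Full induction may leave most chains empty even in coloured cells, probably because biliverdin production lags behind translation. Gentler expression can take smURFP well beyond one per dimer.

Run your present rhamnose concentration alongside one tenfold lower. Put both purified products through the Orbitrap intact, under denaturing conditions, and combine all scans covering the unmodified (apo) chain and its holo partner, roughly 583 Da heavier. After deconvolution, take f = holo/(apo + holo), which assumes that they ionize alike. Write 2f per dimer on the sheet, and weigh this against yield when choosing your process.

If you need nearly complete loading, give the gently induced product a tenfold molar excess of biliverdin in PBS with 10% fetal bovine serum, shaking for 24 hours at 37 °C. Clean it up on nickel resin and confirm that the apo signal has fallen. Loading levels under arabinose may not transfer to rhamnose or a fermenter, so let your own titration set the dose.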